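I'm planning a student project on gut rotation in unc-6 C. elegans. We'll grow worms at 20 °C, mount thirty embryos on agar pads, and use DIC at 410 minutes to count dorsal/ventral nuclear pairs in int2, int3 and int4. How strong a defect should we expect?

You'd be inferring a completed process from one outward sign. Such signs can persist when the process fails, inflating success. Stem-cell-derived pancreatic progenitors can stain correctly for identity, for example, and still make few insulin-producing cells.

Your nuclei give similar false reassurance, because they can sit dorsal and ventral while their cells stay left and right. Expect an apparently minor defect, although almost no unc-6 embryos rotate all three rings.

Have the students take confocal stacks with intestinal and general membrane reporters. In transverse views, count rotation only when both boundaries leave the midlines in the same rotational direction, giving one dorsal and one ventral cell. Follow left/right identity every eight minutes from before 340 minutes. Expect int3 and int4 nearly always to fail, and int2 to turn in roughly a third of embryos, usually backwards.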